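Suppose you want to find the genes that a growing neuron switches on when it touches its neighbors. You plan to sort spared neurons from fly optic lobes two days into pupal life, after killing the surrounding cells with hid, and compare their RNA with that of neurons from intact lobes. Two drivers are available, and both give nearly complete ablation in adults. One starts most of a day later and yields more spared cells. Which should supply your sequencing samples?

The larger yield is tempting, but think about what those cells are touching when you collect them. Hid has to build up, kill the neighbors and leave time for their removal. That can take days. Even two days after a driver starts, something like half the membrane signal may be there. You could sequence two groups that both still have contact and miss the very genes you want.

So, before sorting, coexpress membrane GFP with hid under each driver. Image at the start of growth, partway to collection and at collection. In a fixed region and depth, divide mean GFP by mean neuropil counterstain for every brain. Divide the ablated group's average by that of controls of the same age, and subtract from one. That is your loss.

Take the driver with the greatest loss over those hours, provided the layers and inputs remain normal, even if you must dissect more flies. And treat my figure of one half as a rough guide. It rests on little evidence, which is why you measure your own cells.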